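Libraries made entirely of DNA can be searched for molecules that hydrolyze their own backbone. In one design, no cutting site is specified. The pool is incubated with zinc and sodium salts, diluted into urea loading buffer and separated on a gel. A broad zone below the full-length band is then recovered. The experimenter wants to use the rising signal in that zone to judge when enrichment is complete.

Load samples immediately after five minutes at 90 °C, having first chelated the zinc with excess EDTA, ethanol-precipitated and washed the DNA, and dissolved it in urea and EDTA without added salt. Given cations and a few minutes of cooling, some guanine-rich strands fold despite the urea. They run into the collection zone uncut and can overrun the pool, so rising signal alone cannot establish hydrolysis. Before declaring success, elute that material, heat it without salt and rerun it at once. Anything returning to the full-length position was intact.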